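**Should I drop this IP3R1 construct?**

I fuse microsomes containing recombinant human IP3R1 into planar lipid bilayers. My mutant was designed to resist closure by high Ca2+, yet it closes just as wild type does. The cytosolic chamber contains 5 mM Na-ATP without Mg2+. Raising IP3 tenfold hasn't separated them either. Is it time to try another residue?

**Best answer:** Keep it until you have tried about 100 µM ATP, near the receptor's EC50. Your chamber saturates the channel with free ATP, which can conceal an inhibition defect entirely, and extra IP3 won't reveal it.

Use 1 µM IP3, buffer and measure free Ca2+ afresh, and titrate through 30, 100 and 300 µM, because lowering ATP shifts the curve rightward. Look for greater mutant activity where wild type declines. Retain 5 mM ATP for comparison. Support comes from just one site, so that pairing checks whether yours behaves similarly.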